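Dear student,

Anyone timing mice on a balance beam would assume that clumsy animals cross slowly. Yet a mildly impaired mouse can crawl about as fast as a healthy one walks, so the stopwatch misses the loss of normal walking.

Malaria parasites have their own fallback. Fosmidomycin stops them making essential lipids, but they salvage a substitute from plasma in the medium, and the drug looks less potent. In both cases, another means to the same end conceals what was taken away.

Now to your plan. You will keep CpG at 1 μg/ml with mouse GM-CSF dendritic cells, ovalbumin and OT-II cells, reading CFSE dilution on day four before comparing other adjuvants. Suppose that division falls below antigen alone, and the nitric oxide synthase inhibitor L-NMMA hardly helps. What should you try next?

CFSE, like the stopwatch, records an outcome without its cause, so a remaining route can hide the one you closed. Your equivalent of crawling or salvage is prostaglandin E2, which keeps T cells arrested. Dismissing nitric oxide would therefore be a mistake.

Cross 40 μM L-NMMA with 10 μM indomethacin, a cyclooxygenase inhibitor, giving neither, each and both from the start. Expect modest help from indomethacin and much more from the pair. When you compare adjuvants, though, the rescued winner may lose in mice. Milder suppression and lower mediator levels without drugs appear the better guide, although that rests on two agonists. Keep the solvent wells, and measure their nitrite and prostaglandin E2.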